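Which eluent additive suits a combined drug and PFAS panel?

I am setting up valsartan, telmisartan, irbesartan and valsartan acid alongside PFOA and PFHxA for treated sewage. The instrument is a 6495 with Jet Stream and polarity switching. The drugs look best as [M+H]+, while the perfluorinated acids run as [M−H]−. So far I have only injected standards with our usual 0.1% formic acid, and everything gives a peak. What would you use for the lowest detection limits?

I would use 1 mmol/L ammonium fluoride in place of the formic acid. Although it is known as a negative-mode enhancer, your positive-mode sartans stand to benefit most. With Jet Stream, most can respond about ten times more strongly, well beyond the two- or threefold you might guess. Expect the perfluorinated acids to move by just 20–40%. A preference for [M+H]+ does not mean that an acidic eluent gives the best signal.

Here is how to settle it.

1. Prepare the fluoride eluent at 37 mg/L and check both polarities. The salt is toxic and forms HF with acid, so keep its waste separate.
2. Make a mixed standard at 5–10 ng/mL for 2 µL injections. It must remain linear with ten times the signal or more, or saturation will shrink the apparent benefit.
3. Run replicates with each additive, rinsing the system thoroughly in between. Use wide acquisition windows, since the pH change moves peaks.
4. For every analyte, calculate gain = mean fluoride area / mean formic acid area.
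5. Choose the additive according to the compounds that change greatly. The PFAS can stay in negative mode in the same run.
6. Find the concentration where each weaker transition gives a signal-to-noise ratio of 10, to confirm that larger peaks mean better detection.
7. In sewage extracts, calculate the matrix effect as 100 × (spiked extract area − unspiked extract area) / solvent standard area, aiming for 80–120%.

If you need cleanup, load at neutral pH onto a mixed-mode weak anion exchanger, wash with methanol, and elute with ammoniated methanol. Use labeled surrogates regardless, as valsartan acid can remain suppressed.

Treat tenfold as a planning figure until step 4 gives you your own. It has not been widely confirmed, not every sartan need reach it, and the mechanism is unsettled.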